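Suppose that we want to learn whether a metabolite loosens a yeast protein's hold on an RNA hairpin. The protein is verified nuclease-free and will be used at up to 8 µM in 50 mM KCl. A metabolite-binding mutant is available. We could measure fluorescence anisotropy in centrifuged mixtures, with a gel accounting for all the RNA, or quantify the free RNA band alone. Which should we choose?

Degradation is the usual worry with RNA, but this preparation contains no nuclease. More important is that the second option assigns everything outside one band to a single state. Lumping states together inflates the one of interest, much as an antibody assay overstates active three-chain ANGPTL3 in blood by also counting inactive single chains.

Here, precipitated RNA would be counted as specific complex, and a metabolite that improved solubility would seem to weaken binding. This can happen with DNA-binding proteins, and for our protein it is a suspicion to test.

Take the first option. Free RNA can rise without much change in affinity, and the mutant offers no protection, as either effect would depend on metabolite binding. Measure soluble complex apart from well and missing signal, relative to an RNA-only lane. Compare fluorescence before and after spinning, and lower the protein or adjust the salt if much is removed. Then compare full titrations with no metabolite, saturating metabolite and a nonbinding analogue.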